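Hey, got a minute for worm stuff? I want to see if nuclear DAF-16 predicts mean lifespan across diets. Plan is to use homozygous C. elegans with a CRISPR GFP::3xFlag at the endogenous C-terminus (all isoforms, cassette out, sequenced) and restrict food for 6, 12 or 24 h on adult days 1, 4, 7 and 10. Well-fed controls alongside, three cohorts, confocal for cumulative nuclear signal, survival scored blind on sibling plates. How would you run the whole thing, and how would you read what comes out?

My first thought is whether the tag weakens DAF-16. Every diet group carries the same allele, and imaging and survival come from siblings, so the tag can't itself create a difference between diets. It wouldn't cancel if it crippled the protein, since I could then see nuclear entry without any lifespan benefit. But that needs a substantial loss of function, and a sequenced, endogenous C-terminal fusion keeps native regulation and the DNA-binding domain intact. I think that's unlikely, and untagged N2 under fed and 24 h conditions would cover it.

What else differs between fasted and fed worms? Fasting changes gut autofluorescence, and may change how readily mounting stress drives DAF-16 into nuclei. Both could matter against a dim endogenous signal, but should be small beside the fasting response if I measure within nuclei, subtract local background and image within a few minutes of mounting.

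I also wonder about fasting young adults, which promotes internal hatching and crawling off the plate. I'd record those losses by group and censor them consistently, worrying only if they removed a large share of one arm.

So I'd run it as you propose, with synchronized worms at 20 °C, roughly 100 per survival arm per cohort, and matched washes and transfers for fed controls. On each treatment day I'd image fresh siblings before, during and at the end of restriction, and after refeeding, using fixed settings and the same tissues. I'd integrate nuclear signal over time, plot it against mean lifespan for each diet and cohort, and check whether a fit from two cohorts predicts the third. I'd expect more signal and generally longer life with restriction, possibly levelling off at 24 h. A reproducible relationship would mean that nuclear DAF-16 predicts mean lifespan across these regimens. Showing that it causes the extension would take a daf-16 null or depletion arm.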